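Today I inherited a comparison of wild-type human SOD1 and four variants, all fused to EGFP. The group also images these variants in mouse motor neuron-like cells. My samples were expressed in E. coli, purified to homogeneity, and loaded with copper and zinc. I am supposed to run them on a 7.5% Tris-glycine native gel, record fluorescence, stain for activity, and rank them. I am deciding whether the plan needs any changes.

EGFP would worry me in mouse lysates, where endogenous SOD1 runs too near the fusion on this gel and adds to its apparent activity. That is when tdTomato is needed. These tubes hold purified protein, so there is no mouse enzyme to overlap, and I can use them as planned. I will choose a load that keeps both signals linear, scan, and stain with NBT/riboflavin. Then I will divide background-corrected clearing by fluorescence for the same species in each lane and rank the variants against wild type on that gel.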